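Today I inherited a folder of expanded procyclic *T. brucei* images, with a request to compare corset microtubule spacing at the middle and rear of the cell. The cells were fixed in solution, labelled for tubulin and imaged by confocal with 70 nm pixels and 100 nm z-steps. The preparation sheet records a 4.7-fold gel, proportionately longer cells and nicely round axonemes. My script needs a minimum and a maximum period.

My first thought is 50 nm × 4.7 = 235 nm, but nothing on that sheet measures the corset. Its period tends to be near 300 nm, apparently sixfold, even when all those checks agree. Different structures probably swell according to their composition. If I bracket 235 nm tightly, the script could return noise as a spacing.

So I will find the peak before choosing limits. I need about ten flat patches near the coverslip, drawn from both regions, each averaged over just the corset planes. I will search their Fourier transforms perpendicular to the microtubules over 190–470 nm and note the edges of the strongest band. Transforming that band back should give me the stripes, while everything else should show little of them.

Only then will I centre the window on my mean and make it cover all the patches. I expect roughly 240–380 nm, although that guidance is thinly supported and our preparation may differ. My report will list period/50 nm as the apparent local factor beside the gel factor. I will not divide by 4.7 and call the answer native spacing.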